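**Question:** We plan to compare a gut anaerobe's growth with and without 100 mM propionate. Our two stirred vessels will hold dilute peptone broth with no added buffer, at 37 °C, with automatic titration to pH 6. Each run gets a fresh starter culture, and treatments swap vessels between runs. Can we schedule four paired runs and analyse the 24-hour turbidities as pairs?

**Best answer:** People will worry about confounding treatment with vessel, but swapping takes care of that.

Your design resembles those in which whatever holds conditions steady also alters the response. That problem requires a concentrated supporting ingredient alongside the treatment. In tube cultures, 100 mM phosphate can be harmless alone yet turn partial inhibition by propionate into complete arrest, possibly by raising ionic strength. More replicates would merely repeat the exaggeration.

You, however, hold pH by titration, adding base only as it is needed. There is no strong buffer for propionate to interact with, so you have no buffer series to fit into the calendar.

Schedule the four runs as planned, with each treatment in each vessel twice. Subtract blanks, calculate the propionate-to-control ratio within each run, and treat the runs as your four independent replicates. Report the average effect with its confidence interval.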